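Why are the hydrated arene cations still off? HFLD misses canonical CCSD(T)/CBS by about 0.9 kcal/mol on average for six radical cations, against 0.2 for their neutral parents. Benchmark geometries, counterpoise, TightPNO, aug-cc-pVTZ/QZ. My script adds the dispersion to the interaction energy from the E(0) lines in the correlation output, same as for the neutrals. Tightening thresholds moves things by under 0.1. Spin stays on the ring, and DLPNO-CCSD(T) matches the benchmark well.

My best bet is the E(0) lines. For the cations, take the Hartree-Fock interaction energy from UHF instead. For closed shells, E(0) equals the RHF energy, so your script is right for the neutrals. In ORCA's open-shell DLPNO calculations starting from UHF, it is the energy of the determinant built from quasi-restricted orbitals (QROs). Only the dispersion step needs that determinant, and for hydrated arene cations UHF generally gives better totals than QROs or ROHF.

The reason isn't settled, but it may be the spin polarization that restricted determinants lack. Full DLPNO-CCSD(T) recovers that relaxation through the correlation treatment, whereas HFLD adds only interfragment dispersion. Any change in it on binding is therefore lost, which would explain why only HFLD on the cations fails and why thresholds don't help.

You can test this with your existing outputs. Take the converged UHF total energies from the SCF section for the complex and both counterpoise fragments, form the interaction energy, and add the same dispersion term. Keep the extrapolation unchanged, and note ⟨S²⟩ for each complex and bare cation. If the shift from your current values cancels most of the error across the six, switch the script to SCF energies throughout. The neutrals should not move, which is a handy check on the parsing.

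What comes next depends on the result:

- If the errors fall toward those of the neutrals, report the values as UHF-based HFLD and use that reference for the whole set.
- If the shifts are erratic, compare ⟨S²⟩ and the singly occupied orbital in each complex and its bare cation. Benzene-like cations have nearly degenerate states, so the two can converge differently even with the spin on the ring. Run a stability analysis and restart from matching orbitals. Where contamination is strong (more than about 0.2 above 0.75 is a rough warning) or changes appreciably on binding, UHF can be the worse choice, so check the ROHF and QRO totals against your benchmark too.
- If little changes, the likely cause is non-dispersion correlation, which modifies electrostatics and induction and matters more for ions. Run a local energy decomposition at the DLPNO-CCSD(T) level for the worst case and see whether that term plus the triples accounts for the gap.

If it does, you have reached HFLD's limit for these cations, and I'd use DLPNO-CCSD(T) for their final energies.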